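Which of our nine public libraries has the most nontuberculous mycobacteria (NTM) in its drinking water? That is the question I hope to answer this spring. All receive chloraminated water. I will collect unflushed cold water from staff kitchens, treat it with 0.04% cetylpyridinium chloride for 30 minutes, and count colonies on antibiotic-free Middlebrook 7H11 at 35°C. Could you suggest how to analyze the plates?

In one chloraminated system cultured this way, MALDI-TOF mass spectrometry confirms under a tenth of unflushed-water isolates from the highest-count taps as NTM, while low-count buildings yield mostly NTM. If your libraries behave similarly, totals could misrank them.

Add flushed samples. Acid-fast stain about 20 random colonies per sample type beside a known NTM. Keep counts if nearly all stain and a few identify as NTM. Otherwise, identify at least 10% of each sample's colonies, picked randomly, and also report count × that sample's NTM fraction. Low adjusted values don't establish scarcity, so label your ranking "recovered, identifiable NTM."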